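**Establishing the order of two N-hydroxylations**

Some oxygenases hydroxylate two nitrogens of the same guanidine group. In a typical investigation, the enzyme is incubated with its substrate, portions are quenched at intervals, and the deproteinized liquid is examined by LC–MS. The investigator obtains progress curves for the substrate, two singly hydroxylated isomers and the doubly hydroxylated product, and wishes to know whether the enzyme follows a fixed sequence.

These curves arise from enzymatic turnover together with whatever spontaneous chemistry occurs before injection. Nδ,Nω-dihydroxyarginine, for example, can revert to monohydroxyarginine. An apparent intermediate may therefore descend from the final product, making the enzyme seem less selective and double hydroxylation less extensive. Controls lacking enzyme also lack that product and reveal nothing about its fate.

Before assigning a sequence, age the samples. Measure each protein-free supernatant promptly after a uniform delay, store it at room temperature, and remeasure it after hours, a day and a week. Normalize to an internal standard and follow each isomer through fragments confirmed with authentic compounds. A species that accumulates as the dihydroxy product vanishes can form nonenzymatically.

With calibrated responses, its contribution from breakdown is approximately f·k·∫D dt over incubation and handling. Here D is the dihydroxy concentration, k is its first-order decay constant, and f is isomer gained per D lost.

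Support for this behavior is narrow, and rates may change on quenching. Confirm any proposed order by sampling early and testing each isomer as a substrate.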